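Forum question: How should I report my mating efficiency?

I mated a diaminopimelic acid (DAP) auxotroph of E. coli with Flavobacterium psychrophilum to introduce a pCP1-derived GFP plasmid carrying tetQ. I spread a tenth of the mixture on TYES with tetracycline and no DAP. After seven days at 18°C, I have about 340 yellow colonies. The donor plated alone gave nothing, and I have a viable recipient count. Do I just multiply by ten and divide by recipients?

Best answer: That count is not yet evidence of transfer. On tetracycline-TYES, this species can produce hundreds of colonies by days 6–7 even when the donor has no plasmid. They are recipients, so omitting DAP does not stop them and your donor-only plate cannot reveal them.

I would replace the tetQ coding sequence with aac(6′)-aph(2″), keep the expression signals, and select on 10 µg/mL gentamicin. Expect real transconjugants in about 3–4 days. Alongside, mate the same donor lacking the plasmid, matching cell numbers, plate batch and incubation time. Check daily and pick while that control is blank.

Restreak candidates beside the parent and confirm by plasmid extraction, since PCR from the original plate can detect leftover donor DNA. Then report:

Transconjugants per recipient = (colonies × fraction confirmed) / (fraction plated × total viable recipients).

You can screen your present colonies, but you may find no positives. The evidence for switching is limited to one strain and medium, so keep tetracycline if your control stays blank and your colonies contain the plasmid.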